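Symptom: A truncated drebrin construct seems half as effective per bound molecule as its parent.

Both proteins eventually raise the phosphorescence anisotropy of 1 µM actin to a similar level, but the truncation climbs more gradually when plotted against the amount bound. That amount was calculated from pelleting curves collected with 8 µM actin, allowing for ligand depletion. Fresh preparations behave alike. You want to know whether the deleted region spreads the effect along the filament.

Check occupancy before crediting the deleted region. Apparent binding constants may fail at another actin concentration for just one construct, so the truncation could simply be less bound than calculated. Neither replicates nor depletion correction would expose this. Pellet both proteins with 1 µM actin in eight times the volume, reproducing the spectroscopy's label, phalloidin, buffer, temperature and full titration range. Replot against measured molecules per protomer. This failure has limited documentation, so let the new plot decide: a gap that vanishes came from the calculation, while one that persists supports a real difference.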